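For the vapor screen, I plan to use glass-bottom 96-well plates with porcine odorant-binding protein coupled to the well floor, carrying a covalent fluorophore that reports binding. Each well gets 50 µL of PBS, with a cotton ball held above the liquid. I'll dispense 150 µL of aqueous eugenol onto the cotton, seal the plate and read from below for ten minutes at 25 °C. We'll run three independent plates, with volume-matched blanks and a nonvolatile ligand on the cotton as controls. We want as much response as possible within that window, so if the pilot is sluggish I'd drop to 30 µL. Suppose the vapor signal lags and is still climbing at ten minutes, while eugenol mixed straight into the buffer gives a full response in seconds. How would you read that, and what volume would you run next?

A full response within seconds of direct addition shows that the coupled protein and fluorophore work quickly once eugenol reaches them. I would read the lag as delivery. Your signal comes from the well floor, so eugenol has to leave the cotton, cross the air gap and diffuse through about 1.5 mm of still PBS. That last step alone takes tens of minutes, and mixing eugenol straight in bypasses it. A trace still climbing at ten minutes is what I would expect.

Reducing the PBS from 50 to 30 µL shortens that path to about 0.9 mm. Diffusion time scales with depth squared, so this step should become nearly three times faster. If release from the cotton is also slow, the smaller volume still helps, because whatever arrives is diluted less.

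Would a thinner layer cost you any signal? It could if the floor dried, or if the response depended on living cells or a reagent supplied in the liquid. Here the protein is coupled to the glass and its fluorophore is covalent, so removing PBS removes no sensor. Ten minutes at 25 °C in a sealed well containing wet cotton should also cause negligible evaporation.

I would run 30 µL of PBS next, with the same 150 µL on the cotton and your blanks matched to the new volume. Just check that the meniscus leaves the center of each floor covered. Expect an earlier rise and a larger response at ten minutes, even if it has not yet reached a plateau.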